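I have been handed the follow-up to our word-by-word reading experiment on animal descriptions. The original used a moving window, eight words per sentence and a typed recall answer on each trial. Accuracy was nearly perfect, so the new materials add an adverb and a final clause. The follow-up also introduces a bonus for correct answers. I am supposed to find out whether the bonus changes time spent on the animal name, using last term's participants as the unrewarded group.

My first thought is that the name precedes both additions, so it should be safe. But the dashes show the whole sentence's extent from the start. Lengthening can make unchanged words something like 25% quicker while recall gets worse. Perhaps people ration their time per word, though that explanation has not been tested.

I could therefore end up reporting that bonuses make people rush when the bonus did nothing. Last term's readers cannot be my control.

What I need most is a fresh unrewarded group reading the extended sentences. I will randomize the bonus and keep the trial count, fillers and recall questions identical. Then I can fit log(RT) ~ bonus * trial + (1 | participant) + (1 | item), with trial standardized and whatever random slopes the data support.

Could I save money by scaling the old times down? I don't trust the rough figure enough, since it may not transfer to our materials. If we want our own estimate, I will add a randomly assigned short, unrewarded arm and compare shared words, checking again without the formerly final word and the word after the adverb.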